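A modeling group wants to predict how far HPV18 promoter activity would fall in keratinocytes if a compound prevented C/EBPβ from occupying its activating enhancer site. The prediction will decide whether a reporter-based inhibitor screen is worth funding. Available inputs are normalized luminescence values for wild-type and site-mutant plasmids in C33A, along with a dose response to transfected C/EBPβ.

Start with what generates the light. Let B be activity without the site, A the site's full fractional boost, and c the host's ability to deliver that boost, from 0 to 1. In this simple model, the mutant yields B and the wild type B(1 + cA). Their ratio is R = 1/(1 + cA), and perfectly blocking the site removes the fraction 1 − R.

The data therefore identify only the product cA. When c approaches zero, R approaches 1 whatever A is, regardless of replication. C33A seems to behave this way, possibly through lack of BRM and BRG1. Its data would predict almost no inhibition, whereas a keratinocyte effect of 2.5- to 4-fold implies a ceiling of roughly 60 to 75%.

Transfected C/EBPβ cannot establish c, since it may raise B indirectly. A mutant of a site already known to have positive A can, because its activity falls only if c is positive.

So confirm that such a control drops in keratinocytes, measure R there, and base the funding decision on 1 − R. The literature is thin and conflicting, so run C33A alongside to check the contrast.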